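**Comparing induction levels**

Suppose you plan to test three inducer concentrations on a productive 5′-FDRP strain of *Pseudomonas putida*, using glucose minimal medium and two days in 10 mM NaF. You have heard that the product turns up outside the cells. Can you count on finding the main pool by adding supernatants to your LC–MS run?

Yes. Under these conditions, the medium contains most of the 5′-FDRP, and pellet extraction alone misses nearly all of it. Escape through fluoride-damaged membranes is a good bet for part of the release, though intact cells might also transport it out.

1. Collect untreated, early, one-day, and two-day samples to capture the rise.
2. Centrifuge and analyze both liquid and extracted cells, so that each pool is counted.
3. Include submicromolar calibrants, since even productive cultures give little.
4. Compare induction levels on the combined amount per dry mass, giving supernatants priority on the instrument.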